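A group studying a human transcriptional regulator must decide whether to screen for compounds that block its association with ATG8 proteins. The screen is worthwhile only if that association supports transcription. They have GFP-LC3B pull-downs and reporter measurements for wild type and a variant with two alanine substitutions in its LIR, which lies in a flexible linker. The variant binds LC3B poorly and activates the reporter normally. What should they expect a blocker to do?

The usual approach treats the variant as a perfect blocker and predicts no effect. Its flaw is that the pull-down samples one paralog, whereas the reporter can respond to six.

Consider a simple model with one binding site. Let each paralog have free concentration c and dissociation constant K, and let S be the sum of c/K over all paralogs. The bound fraction of regulator is S/(1 + S). Removing the LC3B term barely changes that fraction if the other terms remain large. Contacts outside the core may keep them large despite the alanines. A useful mimic of a blocker must therefore shrink every term, and the procedure follows from that requirement.

1. Remove more of the contact surface. Beside the double-alanine variant, build a deletion from −1 through +8, counting the aromatic residue as 0. Refine it by conservation and a bound-peptide model, avoiding folded regions and localization signals.
2. Examine every interaction. Pair each FLAG-tagged construct, including wild type, with GFP alone and GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2.
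3. Extract nuclei efficiently, capture GFP, and blot inputs and eluates for FLAG, GFP and p62, the control for functional bait.
4. Check that wild type binds LC3B F52A/L53A less well, supporting LIR-type docking.
5. Calculate R = eluted FLAG/(input FLAG × eluted bait), then divide mutant R by wild-type R. Require strong, reproducible losses for every paralog that wild type binds, with normal abundance, localization and turnover.
6. Assay both mutants for reporter activity and rescue.
7. Confirm DNA binding and deplete paralogs individually. Losing a relevant one should hurt wild type more than the deletion.

If activity falls with binding and these controls hold, screening has a rationale. The deletion strategy rests on one protein, and the flanking explanation is unproven, so let the panel decide. If two alanines pass it, prefer them.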